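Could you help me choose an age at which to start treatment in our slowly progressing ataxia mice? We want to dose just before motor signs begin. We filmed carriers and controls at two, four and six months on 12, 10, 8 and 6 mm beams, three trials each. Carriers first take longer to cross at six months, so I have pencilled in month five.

Most people would date onset from the point where the time curves separate. That could start treatment too late, because younger carriers may already be crawling while keeping pace with walking controls.

Rescore the recordings before scheduling anything. Have someone unaware of age and genotype mark each trial as walked (stepping on top, belly lifted), crawled (belly dragged or sides gripped) or failed (fell, jumped or needed rescue). Divide each animal's walks by its total attempts, counting failures.

At each age and diameter, use Fisher's exact test to compare how many carriers and controls walked most trials. Four diameters give a threshold of 0.0125 within an age. Keep them all, as the earliest change may be confined to intermediate beams or to the narrowest. Read times and slips alongside, separated by style.

Plan dosing ahead of the earliest deficit that a separate gait task confirms and that weight or wire hang weakness cannot explain. Crawling does not preserve speed in every line, and reports vary between laboratories, so time your own crawls against walks on matching beams.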